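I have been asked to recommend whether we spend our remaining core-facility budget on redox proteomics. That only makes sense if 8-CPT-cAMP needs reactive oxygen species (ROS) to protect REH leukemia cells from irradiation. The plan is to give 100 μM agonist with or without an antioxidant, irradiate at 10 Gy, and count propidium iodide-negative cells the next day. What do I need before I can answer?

Most people would reach for N-acetylcysteine (NAC), after showing that it is harmless alone. But 10–30 mM NAC with this agonist kills from a third to most REH cells within a day, with no radiation at all. I would read that as lost protection and commit the budget on an artifact.

I'll use 100 μM ascorbate, which avoids the extra death. It goes in an hour before the agonist, and irradiation follows 45 minutes after the agonist. Every treatment gets an unirradiated twin, and the twin containing both compounds is my toxicity control.

Ascorbate lowers peroxide-induced ROS, but I have to establish that it lowers ours. I'll read CellROX Green two hours after irradiation, alongside a peroxide positive control.

Radiation-specific killing is 1 − (irradiated viability / twin's viability), and protection is the proportion of that killing the agonist removes, worked out with and without ascorbate.

If ROS stay high, I need another compatible scavenger. If they fall and protection holds, I'll advise against the proteomics. If both fall and a second scavenger agrees, I'll book it.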